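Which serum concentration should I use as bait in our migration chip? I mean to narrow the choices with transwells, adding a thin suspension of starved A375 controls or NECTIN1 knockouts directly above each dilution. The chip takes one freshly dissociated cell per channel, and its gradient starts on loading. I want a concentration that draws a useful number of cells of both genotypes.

Counts from thinly loaded, immediately started inserts come from separate cells attaching and crawling towards serum. That becomes a problem when the question is whether cell–cell adhesion restrains migration, since A375 controls treated this way move about as much as NECTIN1 knockouts. That question calls for dense settling.

My chip, though, holds each cell alone and starts straight away, so sparse, fresh cells are exactly what I need to measure. I'll run the dilutions as planned, include a serum-free blank and take the best concentration to the chip.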